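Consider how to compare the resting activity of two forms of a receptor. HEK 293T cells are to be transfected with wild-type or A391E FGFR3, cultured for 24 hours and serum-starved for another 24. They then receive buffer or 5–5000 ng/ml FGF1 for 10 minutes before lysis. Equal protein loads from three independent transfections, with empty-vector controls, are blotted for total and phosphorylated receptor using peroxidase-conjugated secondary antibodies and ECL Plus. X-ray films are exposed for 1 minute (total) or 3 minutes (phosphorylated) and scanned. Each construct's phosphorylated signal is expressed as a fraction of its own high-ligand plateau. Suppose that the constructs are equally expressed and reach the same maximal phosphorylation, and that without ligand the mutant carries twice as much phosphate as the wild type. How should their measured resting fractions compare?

Normalising to a high-ligand plateau comes from dose-response work on receptors that are fairly quiet at rest and can be driven to a reproducible maximum. It relies on ligand reaching that maximum, on the maxima being comparable, and on signal tracking phosphate. Overexpressed FGFR3 has appreciable resting activity, but that is the quantity sought and it makes the resting bands easier to measure. FGF1 at 5000 ng/ml is roughly 300 nM, which should be ample, and equal expression and equal maxima are given.

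Proportional detection is less assured. Film has a useful range of only roughly tenfold, so a 3-minute exposure could clip the strongest bands and create an early plateau. However, both constructs reach the same true maximum, so under matched blotting conditions clipping reduces both denominators equally. As an illustration, resting signals of 15 and 30 against a maximum of 100 give fractions of 0.15 and 0.30. If the film clips at 60, they become 0.25 and 0.50. Both are inflated, but their ratio is still two.

To distort the comparison, the resting bands themselves would have to lie outside the proportional range. A nearly saturated mutant band would shrink the ratio, while a barely detectable wild-type band would exaggerate it. Resting bands should lie well below the stimulated ones while remaining visible from an overexpressed receptor, and nothing given suggests either extreme. A shorter exposure or a lysate dilution series would confirm this, and is chiefly needed if the absolute fractions are to be interpreted.

The mutant's measured resting fraction should therefore be about twice the wild type's. Saturation of the plateau could raise both values, but the shared denominator cancels in the comparison.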